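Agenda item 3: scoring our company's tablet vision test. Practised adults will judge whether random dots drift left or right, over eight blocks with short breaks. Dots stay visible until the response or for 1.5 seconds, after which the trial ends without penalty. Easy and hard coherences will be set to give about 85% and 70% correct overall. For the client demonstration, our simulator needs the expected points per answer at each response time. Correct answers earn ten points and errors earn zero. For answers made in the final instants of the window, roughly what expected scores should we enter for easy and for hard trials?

Expected score is ten times the probability of being correct, giving 8.5 and 7 points averaged over all answers. Applying those values at the deadline assumes that accuracy is independent of response time. That can hold for an observer who accumulates evidence of constant quality to a fixed threshold, since every answer then rests on the same amount of evidence.

The best argument for a fixed threshold is that timing out carries no penalty, so there seems to be no reason to hurry. However, a timeout earns nothing, while even a blind guess earns five points on average. Errors cost nothing extra, so answering always beats letting the trial expire. Practised adults with eight blocks at a constant deadline can learn its timing, and should demand progressively less evidence as it approaches, although results on whether people actually do so differ between labs.

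It might still seem that 1.5 seconds of viewing should make late answers accurate. That would apply if the experimenter chose the viewing time, but here observers choose when to stop. Trials with convincing evidence have already ended. Those remaining are the ones where net evidence has stayed near zero, and they are finally settled against a threshold that is also near zero. Easy trials reach this point less often, but those that do are scarcely more informative than hard ones.

Motor delay and imperfect timing mean that some final answers were committed while a little evidence was still required, which could preserve a small advantage for easy trials. Attention lapses and variation in evidence quality work the other way, enriching late responses for poor trials. Neither restores the overall averages, and with balanced directions a side preference leaves guessing at 50%.

Enter about five points for both easy and hard answers in the final instants. A large fall from the overall averages is very likely. Arrival at exactly chance is less certain, and the true values may be slightly higher, especially for easy trials.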